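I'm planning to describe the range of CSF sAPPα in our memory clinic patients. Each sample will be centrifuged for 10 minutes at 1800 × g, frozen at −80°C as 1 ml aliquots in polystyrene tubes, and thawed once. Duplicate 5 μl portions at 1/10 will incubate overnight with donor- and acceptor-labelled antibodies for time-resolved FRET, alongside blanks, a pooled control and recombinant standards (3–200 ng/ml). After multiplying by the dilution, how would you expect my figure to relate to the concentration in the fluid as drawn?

I'd expect your corrected figure to be close to the concentration as drawn, within ordinary assay error of roughly 10–15% and on the scale set by your recombinant standard.

Spinning removes cells and leaves soluble sAPPα behind, and one thaw from −80°C should cost little. The polystyrene gives me a moment's pause, since Aβ42 is readily lost to it. Could sAPPα go the same way? A millilitre touches roughly 5 cm² of wall, which at a few hundred nanograms per cm² holds a microgram or two of protein. That millilitre contains around 400 μg of protein, largely albumin, competing for the space, so less than 1% of the total can stick. To lose even a tenth of your sAPPα, the wall would have to favour it some twentyfold or more. That's plausible for a hydrophobic, aggregating peptide, but unlikely for a large, acidic, soluble glycoprotein, so I'm comfortable with the tubes.

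Typical concentrations of a few hundred ng/ml will dilute to a few tens, well inside your standards. Multiply by ten and report that as your patients' range.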